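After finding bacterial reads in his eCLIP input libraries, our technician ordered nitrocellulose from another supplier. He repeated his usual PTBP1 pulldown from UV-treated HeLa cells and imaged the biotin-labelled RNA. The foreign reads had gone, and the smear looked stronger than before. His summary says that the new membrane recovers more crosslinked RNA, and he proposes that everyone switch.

Split crosslinked and non-crosslinked PTBP1 pulldowns, made from equal cell numbers, across both membranes before claiming better recovery. A product with less RNA of its own can retain more non-crosslinked sample RNA, which also brightens the smear. For each membrane, measure the region to be excised at one unsaturated exposure, subtract local background, and divide non-crosslinked by crosslinked signal. Around a tenth is unsurprising, while a fifth or more deserves investigation. Retention alone need not prevent switching, since eCLIP enrichment usually holds up. Compare input-normalized libraries from both products before rejecting either.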